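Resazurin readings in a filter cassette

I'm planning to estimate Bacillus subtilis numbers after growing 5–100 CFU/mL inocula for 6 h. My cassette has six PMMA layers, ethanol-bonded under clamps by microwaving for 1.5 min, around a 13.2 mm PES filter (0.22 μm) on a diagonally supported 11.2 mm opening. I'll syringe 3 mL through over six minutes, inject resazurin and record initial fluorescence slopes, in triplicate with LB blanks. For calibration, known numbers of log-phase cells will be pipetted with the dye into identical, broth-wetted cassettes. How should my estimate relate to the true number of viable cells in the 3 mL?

Let's follow the cells from the culture. Allowing some lag and doublings every 25 to 30 minutes, six hours gives us very roughly ten thousand to a few million cells in 3 mL. They should still be in log phase, like our standards, and they're far too large to pass 0.22 μm pores.

Could pressure open a route around the filter? Our opening is about 1 cm², and we're pushing 0.5 mL/min. This kind of PES typically passes tens of millilitres per minute per square centimetre at one bar, so we need only a few hundredths of a bar. That is a few tenths of a newton across the disc, very little for a supported membrane or solvent-bonded PMMA. Clogging would have to raise the resistance enormously, yet three million rods cover only about a tenth of the surface. A properly sealed cassette should keep essentially all of them.

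Next we inject the dye, which also sweeps cells left in the inlet towards the filter. Could captured cells give less signal than pipetted ones? They've had a gentle, wet filtration and form less than a monolayer, so dye and oxygen can reach them. Their position on the membrane may alter the signal modestly, but there's no thick cake to hide them. Dye adsorption, background from retained broth and any residual bonding ethanol are shared with the calibration cassettes. Taking initial slopes also limits dye depletion and further reduction of resorufin to its nonfluorescent product.

So our blank-corrected estimate should approximately equal the viable number in the 3 mL at filtration, provided the slope is above the blank and within the calibrated range. Dividing by three gives the concentration after growth, rather than that of the inoculum. If we count the standards by plating, the result is in CFU equivalents, since B. subtilis can form chains.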